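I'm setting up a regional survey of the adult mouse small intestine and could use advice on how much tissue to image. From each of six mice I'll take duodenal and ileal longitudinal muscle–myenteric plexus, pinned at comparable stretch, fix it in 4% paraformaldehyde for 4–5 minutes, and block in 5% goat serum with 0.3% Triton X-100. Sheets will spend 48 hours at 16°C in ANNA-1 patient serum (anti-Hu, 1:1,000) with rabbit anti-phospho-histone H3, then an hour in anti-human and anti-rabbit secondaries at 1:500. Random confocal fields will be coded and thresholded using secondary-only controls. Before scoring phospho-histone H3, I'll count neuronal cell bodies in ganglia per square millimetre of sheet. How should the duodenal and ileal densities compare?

Let's start with what sets the number. Neurons per square millimetre of sheet depends on how much of the sheet is occupied by ganglia and how many cells they hold. In the mouse, the duodenal myenteric network is relatively sparse, while the ileum generally has larger ganglia covering more of the wall. So we begin by expecting more in the ileum, and ask whether the method could change that.

We might worry that patient serum labels different cells from a commercial anti-Hu antibody. But ANNA-1 is defined by its recognition of neuronal Hu proteins, and it is an established pan-neuronal label in the gut. To reverse the ranking, it would need to miss a large share of ileal neurons or label many non-neuronal cells specifically within duodenal ganglia. Additional autoantibodies are possible, and secondary-only controls wouldn't reveal them, but such a large regional effect at 1:1,000 is unlikely.

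Then we have the preparation. Fixation is brief, though these sheets are thin and both regions get the same exposure, so we wouldn't expect selective loss of Hu. Stretch directly changes our denominator, but you have matched it. Even a residual 5% mismatch in both directions changes density by only about 10%, less than the likely regional difference.

We should therefore expect higher density in the ileum, at a rough estimate around one and a half times the duodenal value, with the exact ratio depending on strain and sampling position. For imaging, a reasonable start is roughly 2–4 square millimetres per region per mouse, spread across 15–20 random fields or several tiled areas that span multiple rows of ganglia. That should give hundreds of neurons per sample. We keep intact fields that contain no ganglia, because that empty space is part of the density, and compare the two regions within each mouse.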